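Radioactive pyrophosphate ends up in ATP only when an amino-acid-activating enzyme runs backwards. A standard assay relies on that transfer, and a functional enzyme can appear dead in it, probably because its reaction is almost one-way. Trapping the forward product with hydroxylamine can reveal the activity.

Immunologists face a similar loss when they choose T cell receptor chains by proliferation against a tumour. Cells can destroy their targets without measurably multiplying, possibly for lack of a supporting signal, so a killing assay has to decide. Both screens depend on something inessential to the activity, and both are corrected by measuring closer to it.

**Exercise**

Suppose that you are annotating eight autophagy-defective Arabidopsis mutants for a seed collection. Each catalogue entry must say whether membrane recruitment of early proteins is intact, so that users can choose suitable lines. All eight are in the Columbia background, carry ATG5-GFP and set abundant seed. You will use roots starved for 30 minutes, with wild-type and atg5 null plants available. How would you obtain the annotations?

**Solution**

The convenient method, scoring puncta, depends on something inessential to recruitment: enough molecules must share one place to stand above the background. That is the counterpart of the reverse reaction and of cell division, although the mechanisms are unrelated. A mutant whose membranes recruit ATG5 but stay tiny would probably look diffuse, and would be distributed under the label of too early a defect.

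Autophagy proteins can lose their puncta while remaining in the membrane fraction, or even becoming enriched there, so each mutant needs a more direct test. Starve roots exactly as for microscopy and homogenize them in cold, detergent-free sucrose buffer. Clear twice at 1,600 × g for 15 minutes, save some lysate, and centrifuge at 137,000 × g for 20 minutes. Blot for ATG5 and ATG18, using PIP2;7 and UGPase as membrane and soluble markers. Measure ATG8–PE on a 13% gel with 6 M urea, identifying it against the null. Record membrane association and lipidation separately, and enter "recruitment or retention impaired" only where pellet levels fall relative to wild type while totals hold.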